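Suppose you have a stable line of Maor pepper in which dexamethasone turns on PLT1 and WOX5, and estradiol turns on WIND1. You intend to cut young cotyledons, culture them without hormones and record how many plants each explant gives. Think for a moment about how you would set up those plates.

An embryo-like structure isn't necessarily a future plant. In stable tomato lines, 10 µM dexamethasone throughout the medium produces masses of globular structures that stall. Local delivery from alginate beads produces fewer embryos, but they can become plants. Beads yield plants in Maor pepper too, although they haven't been shown to beat medium there. So drip 1.6% alginate into 1% calcium chloride, equilibrate the beads in liquid medium, and load them with 10 µM dexamethasone. Set them on cotyledons lying on dexamethasone-free plates, co-induce WIND1 with 1 µM estradiol, and count rooted plants.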